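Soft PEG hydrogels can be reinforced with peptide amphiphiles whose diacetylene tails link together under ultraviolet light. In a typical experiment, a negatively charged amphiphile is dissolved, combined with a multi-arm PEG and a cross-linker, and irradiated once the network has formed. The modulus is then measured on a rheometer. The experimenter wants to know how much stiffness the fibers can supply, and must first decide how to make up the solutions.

Adjust every component to pH 7 before mixing. Acid often gels anionic amphiphiles, which makes it tempting as a way to add strength. However, at least one glutamate-bearing diacetylene amphiphile polymerizes best at pH 7, more weakly at pH 5 and barely at pH 9. Relative to pH 7, its irradiated PEG composites have about half the stiffness at pH 5 and a tenth at pH 9.

For that peptide, a workable procedure is to dissolve it in salt-free water and mix it to 50 mM in 10% (w/v) 20 kDa 8-arm PEG-DBCO. Cross-link with a lysine-bearing diazide peptide at 40 mM total azide, then irradiate at 365 nm for 45 minutes. A separate peptide gelation step is unnecessary, although omitting it has not been shown to beat gelling with salt. Mix before exposure, because irradiated solutions are reported to pipette badly.

A different sequence or an added salt calls for a direct comparison. Prepare 5 mM samples at pH 5, 7 and 9, and one at pH 7 with the salt. Expose them identically for 15 minutes, and calculate the gain in absorbance integrated from 400 to 700 nm. If any sample is cloudy, dilute all equally and start again. When salt-free pH 7 leads, retain it and try adding the salt after UV. Another condition is acceptable if it shows a clear gain at least as great.

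Absorbance only provides a shortlist. Faster polymerization generally accompanies greater stiffening among sequences in one PEG matrix, but this fails across cross-linkers. With the peptide above, a cationic linker slows polymerization slightly yet gives gels five to ten times stiffer than neutral or anionic linkers do. Measure the modulus before and after UV in the intended matrix, and select the formulation on those readings.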